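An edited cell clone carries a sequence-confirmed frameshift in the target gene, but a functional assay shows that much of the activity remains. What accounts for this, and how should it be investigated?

Most likely the cells still make a partly functional protein. Skipping the edited exon or using a cryptic splice site can restore the frame, an early frameshift can be bypassed by a downstream start codon, and a late one can leave an active truncation. Next most likely is an intact allele, from a mixed clone or an extra gene copy. Otherwise, a paralog or assay background may supply the signal.

The quickest discriminator is to treat the clone and parental cells with two independent siRNAs against sequences away from the edit, confirm knockdown, and assay at 48 to 72 hours. If the clone's activity falls, the target gene is still contributing.

In that case, sequence RT-PCR products spanning several exons around the edit, and blot with antibodies against both ends of the protein. A blank western alone proves little, since the epitope may be lost. Deep sequence the genomic amplicon too, and reclone if wild-type or in-frame reads suggest a mixture. If activity does not fall, knock down the closest paralog and establish assay background with a selective inhibitor or cells lacking the activity.

For a dependable null, use two guides to delete an essential domain or the whole coding region. Compare three independent clones, and confirm that re-expressing the gene reverses any phenotype.

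If the protein is small and the activity remains unexplained, even a short peptide upstream of the frameshift might be active. Express the exact mutant allele in null cells beside wild type and a version with no in-frame starts. Leave it untagged, since a tag can inactivate a short peptide.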